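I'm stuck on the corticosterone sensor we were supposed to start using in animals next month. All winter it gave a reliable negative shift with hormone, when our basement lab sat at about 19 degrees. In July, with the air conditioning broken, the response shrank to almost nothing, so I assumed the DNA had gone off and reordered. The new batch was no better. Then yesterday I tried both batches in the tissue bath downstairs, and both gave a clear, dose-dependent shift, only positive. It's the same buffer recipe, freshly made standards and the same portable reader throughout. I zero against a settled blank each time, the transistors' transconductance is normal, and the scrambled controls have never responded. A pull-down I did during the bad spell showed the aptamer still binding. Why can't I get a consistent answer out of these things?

My best bet is that temperature is reversing the sign of the response. Assuming the bath is near 37 °C, you have a negative shift when cool, almost none when warm, and a positive shift when warmer still. Both batches work, so don't order more DNA.

The transistor reports how the DNA layer's charge and capacitance change as the aptamer refolds on binding. Temperature changes the unbound fold, so binding can compact the layer at one temperature and extend it at another. In between, the aptamer may already sit in its binding shape, so the hormone binds with almost no signal, which fits your pull-down. That mechanism is not certain for your aptamer, but the temperature dependence is easy to test.

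1. Take one chip, with its scrambled control, through 19, 25, 28, 31, 34 and 37 °C, then back to 19. Keep the vessel, reference electrode and buffer the same, and measure temperature beside the chip.
2. At each step, settle the blank, add the same near-saturating dose with matched solvent, record the signed shift, then wash. A response that crosses zero and turns negative again on cooling settles it. Add points around the crossover to see how wide the silent range is.
3. Check pH at each temperature. Tris falls by about 0.5 units over this range, and bicarbonate depends on gassing, so the same recipe can give different folding conditions. If pH moves, repeat with it held constant.
4. If the sign does not follow temperature, run the bath at 19 °C and swap components between setups one at a time, starting with the gassing and reference electrode.

For the animals, what matters is whether body temperature is safely beyond the crossover. Calibrate several devices at 35, 37 and 39 °C in fluid matching the implant site, including calcium and magnesium, and set aside the winter calibration. If the positive response is stable, you can probably keep your schedule. Log temperature near the sensor and keep the animal warm, since anesthesia and surgical exposure can cool tissue by several degrees, toward the silent range. If sensitivity varies steeply, apply a measured correction, though none can recover a signal near zero. Otherwise, fall back on another aptamer or stem variant that stays strong and keeps its sign across your working temperatures, and recalibrate. A more stable stem is no guarantee, since a prefolded aptamer may barely move on binding.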